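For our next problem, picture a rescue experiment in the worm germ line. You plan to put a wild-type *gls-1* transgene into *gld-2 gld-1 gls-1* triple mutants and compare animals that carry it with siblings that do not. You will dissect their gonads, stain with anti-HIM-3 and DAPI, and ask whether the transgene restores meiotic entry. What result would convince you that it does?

Most people would count HIM-3-positive gonads, but that could confuse restored staining with restored entry. The *gld-1(q485) gls-1(ef8)* double mutant enters meiosis without detectable HIM-3. Your triple lacks both genes, so its blank gonads may be equally uninformative.

Stain both groups for phosphorylated SUN-1 and REC-8 too. Count entry where a phospho-SUN-1 zone accompanies falling nucleoplasmic REC-8 and crescent nuclei. Call a block only when REC-8 persists throughout without meiotic morphology or markers. Claim rescue if, by those criteria, carriers enter more often than their siblings.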